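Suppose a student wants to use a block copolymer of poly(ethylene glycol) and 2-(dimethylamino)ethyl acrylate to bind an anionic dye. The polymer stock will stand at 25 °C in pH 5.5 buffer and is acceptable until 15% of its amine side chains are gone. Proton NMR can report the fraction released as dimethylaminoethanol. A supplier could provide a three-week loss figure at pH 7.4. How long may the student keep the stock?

**1. Can the supplier's figure be converted into a lifetime at pH 5.5?**

No. Scaling tenfold per pH unit would predict about an 80-fold slowdown, but mild acid protects these side chains much less than that rule implies. For the copolymer with 30% hydroxyethyl acrylate, the whole drop from pH 7.4 to 5 gives only about tenfold against a predicted 250-fold. Hydrolysis also slows after a fast start, probably because the new carboxylates repel hydroxide, so a three-week average understates early loss. The student should assume both effects in this related polymer and measure its own rates.

**2. What should be measured and calculated?**

The student should keep a fresh solution at pH 5.5 and 25 °C and follow the released fraction x for a week, with several spectra on the first day. On a plot of −ln(1 − x) against time, the slope before a breakpoint t1 near one day is k1, and the slope afterwards is k2.

The permitted loss gives a budget B = −ln(1 − 0.15) = 0.163. The conservative hold is B/k1. If B exceeds k1·t1, the slower phase can be credited, giving t1 + (B − k1·t1)/k2. Both slopes must come from pH 5.5.

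For practice, imagine k1 = 0.04 per day, k2 = 0.02 per day and t1 = 1 day. The conservative hold would be about four days. Because 0.163 exceeds 0.04, the extended hold would be 1 + 0.123/0.02, or about seven days.

**3. When can a date go on the label?**

It can go on once a sample in the actual formulation has stood at 25 °C for the intended hold, with pH and a spectrum recorded immediately and at the end. Any pH drift calls for stronger buffer and a repeat. NMR error is about two percentage points, so the student should accept the hold if loss is below 13% and shorten it otherwise.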